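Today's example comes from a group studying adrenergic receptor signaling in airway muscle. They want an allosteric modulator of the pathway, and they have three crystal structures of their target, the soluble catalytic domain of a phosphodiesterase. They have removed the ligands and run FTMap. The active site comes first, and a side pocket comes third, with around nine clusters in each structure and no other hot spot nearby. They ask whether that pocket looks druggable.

FTMap has only so many probe clusters to hand out, so every count reflects competition among a protein's pockets. You will remember where that causes trouble. In the seven-helix domain of a GPCR, orthosteric and lipid sites absorb clusters, and good allosteric pockets often fall short of 16. There we would shortlist the top three from FTMap or FTSite.

But look at what these people actually mapped. The pathway starts at a GPCR, yet the coordinates belong to a soluble enzyme domain. That is the kind of protein for which the 16-cluster criterion was established, so we apply it in the ordinary way.

We take the pocket's strongest hot spot and compare its count with 16. Nine is well short, and the other conformations do no better. There is also no neighboring hot spot for a ligand to grow into. Coming third earns it no exemption. I would tell the group that these structures do not support the pocket as a site for a potent, conventional drug, and that it deserves low priority.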